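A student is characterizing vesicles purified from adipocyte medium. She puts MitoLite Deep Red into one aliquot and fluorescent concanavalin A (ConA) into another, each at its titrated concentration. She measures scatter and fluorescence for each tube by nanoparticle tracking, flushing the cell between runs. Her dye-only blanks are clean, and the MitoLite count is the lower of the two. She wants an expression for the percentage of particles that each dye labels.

Scaling up the MitoLite count to allow for ConA interference would overstate it. That interference arises when both dyes incubate together with the same vesicles, and it calls for adding MitoLite first. Here, each dye had its own tube.

If scatter detects a concentration S and a fraction p is detectably labeled, the fluorescent concentration is F = pS. The percentage is therefore 100 × F/S, with both concentrations corrected for dilution. She should calculate this for each tube and report it as usual, with no restaining.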